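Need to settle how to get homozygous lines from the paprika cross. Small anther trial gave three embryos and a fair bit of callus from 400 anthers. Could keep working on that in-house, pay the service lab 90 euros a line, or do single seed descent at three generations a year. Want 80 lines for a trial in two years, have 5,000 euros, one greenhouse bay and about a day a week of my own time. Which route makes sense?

Go with single seed descent. It's the only route that reliably gives 80 lines within your money and time. The service lab would cost 7,200 euros, and at your anther response you'd need over 10,000 anthers just for 80 embryos, and several times that after losses in germination and doubling.

If you have F2 seed, four generations give F6 seed in about 16 months, roughly 97% homozygous at the loci that segregated. That leaves one generation for bulking and a little slack. Starting from F1 plants, stop at F5, about 94%, which is fine for most trials.

Start 110 to 120 F2 plants to cover losses. Use pots of about a litre, keep them around 25 °C by day and 20 °C at night, and light them to 16 hours in winter, when the schedule is most likely to slip. Leave one or two fruits per plant and harvest as they turn red. Sow three seeds per line, thin at random, and keep spare seed from every generation. Screen out pollinators or bag flowers, because peppers outcross readily.

The service lab is better only if you need complete homozygosity and can accept about 55 lines, ideally paying per line delivered. Otherwise, spend what you need on lighting and watering, and save the rest for making doubled haploids from the trial's best few lines.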